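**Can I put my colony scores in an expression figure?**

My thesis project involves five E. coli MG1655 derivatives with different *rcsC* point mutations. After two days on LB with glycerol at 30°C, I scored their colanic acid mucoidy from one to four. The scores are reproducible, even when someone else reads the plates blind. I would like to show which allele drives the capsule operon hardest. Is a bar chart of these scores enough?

**Best answer**

Scores like yours arise from both the amount of polymer made and where it ends up. Released colanic acid goes with big, slimy colonies, whereas cells that retain it can look nearly ordinary. Your lowest scorer could therefore have several times the expression of your highest. Label the chart "colony appearance," and leave the alleles unranked until you have RNA data.

Start broth cultures, including the parent, with the same medium and temperature as your plates. Take both exponential and stationary samples, as alleles can swap places.

Watch the harvest closely, because cells wearing capsule may go down the drain with the supernatant. Centrifuge 1 ml for 10 minutes at 3,300 × g and calculate turbidity halfway down over turbidity before spinning. Lingering cloudiness points to attached capsule, provided that it survives dilution and spiked-in wild-type cells sediment normally. Those controls exclude viscosity. If you see it, lyse whole cultures directly for RNA.

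Next, run RT-qPCR for *wza*, adding *rprA* to corroborate Rcs activation. Normalize each to 16S rRNA and then to MG1655. These values belong in your expression figure.

To locate the polymer, split a culture. Boil one portion for 15 minutes, clarify, treat with nucleases and protease, and dialyze. Centrifuge the other, unboiled, for 30 minutes at 15,000 × g, and put only its clear upper layer through that preparation. Skip filtration, as even unattached polymer may not pass 0.45 µm pores. Read both against fucose standards near 400 nm using sulfuric acid and cysteine. The upper-layer concentration over the whole-culture concentration is the share shed, and the balance is cell-associated.

Lastly, check that a *wcaJ* or *rcsB* knockout gives nonmucoid colonies and normal pellets.

The evidence for this mismatch is limited and compares broth with agar. A low score does not establish high expression, so measure all five alleles.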